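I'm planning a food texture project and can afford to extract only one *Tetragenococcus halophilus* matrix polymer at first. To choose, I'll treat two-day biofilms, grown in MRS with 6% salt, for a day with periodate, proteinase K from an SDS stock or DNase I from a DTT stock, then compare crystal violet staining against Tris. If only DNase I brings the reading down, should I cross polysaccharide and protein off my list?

Keep both. In these biofilms, periodate and proteinase K with SDS push staining up, while DNase I with DTT brings it down. Colour reflects dye uptake as well as retained material, so an increase establishes neither an absent polymer nor added biofilm.

Replace the Tris control with each reagent's complete buffer to separate enzymes from additives. For a lower signal, apply 10 µl of 1 mg/ml DNase I stock per well for 24 hours. Then set your extraction order by measuring sugar, protein and DNA in the matrix directly.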